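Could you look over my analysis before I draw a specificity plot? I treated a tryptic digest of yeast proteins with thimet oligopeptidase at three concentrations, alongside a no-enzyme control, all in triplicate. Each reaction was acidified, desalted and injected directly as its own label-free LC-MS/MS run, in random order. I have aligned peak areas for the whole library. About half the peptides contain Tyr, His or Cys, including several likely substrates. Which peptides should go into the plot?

Use all the peptides that are confidently identified and reliably measured. Tyr, His and Cys become a concern when reactions are labeled with separate TMAB-NHS preparations, whose impurities can iodinate or cyanylate them unevenly and so imitate cleavage. Your reactions went into the instrument unlabeled and never met those reagents. Removing these peptides would cost you half your information for no benefit.

Start by searching with nontryptic ends allowed, so that you capture products, and with variable Met oxidation. Check the retention time alignment, and normalize the runs using peptides that stay stable across doses.

Next, calculate cleavage as 1 − mean enzyme area / mean control area. At your top concentration, 60% or more is a reasonable working definition of a good substrate, and 20–60% of a weak one. Require agreement among the triplicates and a consistent dose response, and inspect missing peaks before treating them as complete digestion.

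Finally, use the rising fragments to locate the cut bonds, and plot the surrounding residues against their frequency in your library, with Tyr, His and Cys included.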